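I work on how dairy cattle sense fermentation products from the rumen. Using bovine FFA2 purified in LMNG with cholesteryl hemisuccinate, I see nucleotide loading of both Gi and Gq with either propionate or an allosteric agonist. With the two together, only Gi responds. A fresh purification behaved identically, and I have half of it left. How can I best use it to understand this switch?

Spend it on a side-by-side comparison of detergent and lipid. The switch could belong to the ligands, but a receptor in micelles can also lose just one response with just one ligand combination. Your second purification reproduced the micelles too, so it leaves both explanations open.

Reconstitute a portion in 12% bicelles made from DMPC and CHAPSO at 2.8:1. For each environment and G protein, set up buffer, propionate, allosteric agonist and both, using saturating doses. Try 20 nM receptor with 100 nM each of heterotrimer and BODIPY-FL GTPγS for 10 minutes at 15 °C, provided the receptor is comfortably stable there. Run Dunnett's test against each environment's own buffer wells.

If the pair activates Gq in bicelles, the switch depends on the environment. If Gq stays silent, look at IP1 in cells given both ligands, since a loss there too would support ligand-directed selectivity. The basis for this precaution is slim and comes from another receptor, so avoid calling your result an artifact before testing it.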